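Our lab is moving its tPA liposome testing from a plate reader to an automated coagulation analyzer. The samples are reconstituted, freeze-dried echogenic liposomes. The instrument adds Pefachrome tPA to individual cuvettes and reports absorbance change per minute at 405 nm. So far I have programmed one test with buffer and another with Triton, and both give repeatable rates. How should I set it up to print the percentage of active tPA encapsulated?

A small chromogenic substrate can reach tPA inside these liposomes without lysis, whichever instrument reads the color. Both of your tests may thus be measuring nearly total activity, and their difference would understate encapsulation. Add two tests using PAI-1, which blocks only the accessible enzyme.

Define A as buffer alone, B as PAI-1, C as Triton, and D as Triton plus PAI-1, keeping volumes equal. Pretreat at room temperature before dilution, giving 0.5% Triton five minutes and then a two- to fourfold molar excess of active PAI-1 another five. Dilute into the linear range with buffer containing 1 mg/mL BSA. Keep detergent, including probe wash carryover, out of A and B.

Have the analyzer print **100 × B/A** as encapsulation and 100 × D/C as background. Do not flag residual activity in B as a control failure, because that signal is the enclosed enzyme. Instead, require D well below B, near-complete inhibition of free tPA, and no further fall with more PAI-1.

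Experience varies between laboratories, so test your material. If C, corrected for Triton's effect on free tPA, clearly exceeds A, use it in 100 × [1 − (A − B)/C].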